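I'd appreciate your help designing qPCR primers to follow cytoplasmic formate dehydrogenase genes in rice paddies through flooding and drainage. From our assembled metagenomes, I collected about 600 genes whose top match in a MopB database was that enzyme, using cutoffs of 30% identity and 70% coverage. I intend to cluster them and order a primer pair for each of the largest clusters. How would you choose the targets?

Clean up the 600 genes before clustering, because a large cluster could be nuoG. Its product belongs to complex I and has the enzyme's fold without its cofactor. Top matches separate the two poorly, even if the database contains both. Primers against that cluster would track respiratory bacteria, and you might read their response to drainage as a change in formate metabolism.

1. Retrieve each full gene from its contig and translate it, keeping any selenocysteine position.
2. Align the proteins with characterized formate dehydrogenases and NuoG. Use a known enzyme structure to mark the residue that binds molybdenum or tungsten, avoiding the iron-sulfur cysteines.
3. Read that column in all 600, regardless of score. This step matters most. Cysteine or selenocysteine qualifies a gene, and a well-aligned sequence with neither is out. Hold fragments and uncertain alignments aside.
4. Confirm with a phylogeny and gene context, watching for neighboring nuo genes.
5. Cluster and rank the qualifying genes, design your primers, and screen them against the rejected genes for cross-matches.

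The assay will measure candidate gene abundance, so activity will need separate evidence.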